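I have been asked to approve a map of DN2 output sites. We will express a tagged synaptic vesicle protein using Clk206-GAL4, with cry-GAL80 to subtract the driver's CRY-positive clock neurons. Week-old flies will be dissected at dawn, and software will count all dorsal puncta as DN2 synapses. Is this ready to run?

I notice that we use "repressed" to mean zero. Repression is often partial, and the remainder can be plenty. In yeast, a potent enzyme can stunt growth with its gene switched off, probably because the switch leaks.

Our switch is GAL80, and any cell escaping it would donate synapses to the DN2 count. With GFP, this genotype leaves s-LNvs and DN1as labeled, so I must suspect the same for our tag.

I won't approve it yet, because GAL80 can miss whole groups that express its namesake gene. I'll add a membrane marker and anti-PER, and keep every parent cell type listed until I see it unlabeled. Then I'll exclude puncta on the known s-LNv and DN1a arbors, leave overlaps unassigned, and check the rest with a narrower DN2 driver.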